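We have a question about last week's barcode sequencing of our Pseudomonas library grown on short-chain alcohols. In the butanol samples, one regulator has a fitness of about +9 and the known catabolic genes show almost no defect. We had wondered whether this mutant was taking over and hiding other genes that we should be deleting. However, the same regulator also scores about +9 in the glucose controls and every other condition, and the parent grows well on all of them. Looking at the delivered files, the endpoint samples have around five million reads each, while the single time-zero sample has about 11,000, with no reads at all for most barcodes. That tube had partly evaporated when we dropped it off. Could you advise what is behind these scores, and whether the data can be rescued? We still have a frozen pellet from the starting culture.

The failed time-zero sample is almost certainly behind these scores, and the data can very probably be rescued. Every fitness value is a ratio against that sample, so an error there appears in all conditions. With only 11,000 reads, most starting counts are zero or one, and the scores largely reflect chance and the pipeline's pseudocount. The roughly 450-fold depth difference is itself about 9 in log2 units, so check the normalisation too. Missing starting counts can also hide real defects in the catabolic genes. Evaporation may have contributed, although a poor PCR or pooling error could do the same.

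Extract DNA from the frozen pellet, provided it's from the culture that inoculated this experiment. Run two or three separately indexed PCRs with the original protocol, typically about 200 ng of template each, and aim for around five million reads apiece. Include one or two previous endpoint DNAs to check agreement between runs, and submit in well-sealed tubes. Keep some pellet or DNA back. Then recalculate with the new reference alone, and confirm that most mapped barcodes are detected.

Meanwhile, you can test for takeover by calculating the regulator's share of raw reads in each endpoint sample. A small share rules it out. A large share everywhere would mean that the mutant was already abundant or has a general advantage, which the new time zero will distinguish. Check that several independent insertions agree, since one dominant barcode suggests a secondary mutation.

You can also compare butanol directly with glucose now, which bypasses time zero and should reveal butanol-specific genes. That is your fallback if the pellet fails, though it misses defects shared by both conditions.

I'd hold off on deletions until then. If the catabolic genes still look neutral, consider redundancy, as Pseudomonas often has overlapping alcohol and aldehyde dehydrogenases.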